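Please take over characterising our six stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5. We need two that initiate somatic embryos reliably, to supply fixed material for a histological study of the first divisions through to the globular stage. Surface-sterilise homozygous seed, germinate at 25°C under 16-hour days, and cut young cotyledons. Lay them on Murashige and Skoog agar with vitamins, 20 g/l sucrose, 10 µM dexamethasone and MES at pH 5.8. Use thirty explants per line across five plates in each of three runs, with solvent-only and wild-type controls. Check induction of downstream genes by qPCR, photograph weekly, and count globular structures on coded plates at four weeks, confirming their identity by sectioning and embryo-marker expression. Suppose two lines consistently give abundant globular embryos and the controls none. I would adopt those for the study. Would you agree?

What these lines must deliver is a dependable supply of embryos from the first divisions to the globular stage, so I am judging the screen against that purpose. The most obvious danger is mistaken identity. PLT1 and WOX5 promote root stem cell identity, and a rounded outgrowth on a cotyledon could be a root primordium or a callus nodule. Photographs alone would leave me doubtful, but sectioning and embryo-marker expression address that distinction directly.

I next consider the continuous dexamethasone exposure. Keeping these regulators active could prevent later patterning, leaving embryos stalled without cotyledons or a functioning shoot. That would matter greatly if the aim were to regenerate plants. Here the material will be fixed by the globular stage, so later arrest would cost nothing, and a withdrawal or germination test would select for an ability the study does not need.

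Could wounding, the solvent or leaky expression account for the response? The medium contains no added auxin or cytokinin, and empty solvent-only and wild-type controls would argue strongly against those explanations. Downstream qPCR adds evidence that induction works. Dexamethasone might lose some potency over four weeks, but abundant embryos would show that exposure was sufficient. Homozygous seed and consistent performance over three runs also make segregation or erratic silencing unlikely to undermine supply.

Finally, counting at four weeks will not reveal exactly when the first divisions occur. However, confirmed globular embryos must have passed through earlier divisions, and the weekly photographs will help place the fixation times in the histological study. That is a scheduling matter for the subsequent work and does not weaken the choice of lines.

I would agree to adopt the two lines and go ahead as planned. With abundant, anatomically and molecularly confirmed embryos in every run and none in the controls, I am confident that the risk of choosing unsuitable material is low, because the screen tests the same developmental window that you intend to study.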